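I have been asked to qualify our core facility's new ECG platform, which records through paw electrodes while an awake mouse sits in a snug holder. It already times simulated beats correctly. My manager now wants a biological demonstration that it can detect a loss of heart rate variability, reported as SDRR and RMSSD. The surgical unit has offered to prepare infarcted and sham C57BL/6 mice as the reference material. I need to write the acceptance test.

My positive control has to change, or I could reject a perfectly good instrument. In a holder, C57BL/6 mice have so little variability that infarction hardly lowers either index. C57BL/6 × 129/Sv F1 animals have three to four times as much and shed around 60–80% of it, so I will request B6129SF1/J.

That expectation rests on one laboratory, and others report mixed findings. I should therefore qualify the mice first. I will take ten-minute recordings from both backgrounds in this holder, after our normal acclimatisation, using our established amplifier. I want a severalfold gap that closes ten minutes after intraperitoneal atropine at 0.5 mg/kg with propranolol at 1 mg/kg.

If I see that, the surgeons can proceed. About half the infarcted hybrids may die, so eight survivors means sixteen females or twenty males, with shams on top. The pilot spread and a conservative effect will set the final number.

I will record on both systems at 3, 7, 14 and 28 days. The platform passes if it reproduces the separation from shams that our established equipment finds.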